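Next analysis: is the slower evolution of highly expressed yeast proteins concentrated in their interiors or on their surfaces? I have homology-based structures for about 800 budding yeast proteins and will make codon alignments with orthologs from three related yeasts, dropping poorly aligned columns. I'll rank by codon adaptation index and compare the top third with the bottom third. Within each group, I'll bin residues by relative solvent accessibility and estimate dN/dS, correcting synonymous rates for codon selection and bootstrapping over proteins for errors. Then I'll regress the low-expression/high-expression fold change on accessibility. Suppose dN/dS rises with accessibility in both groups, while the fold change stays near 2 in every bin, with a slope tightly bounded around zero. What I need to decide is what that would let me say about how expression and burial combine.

Let's check whether the flatness could be manufactured. Each third has about 270 proteins, or roughly 80,000 aligned codons, giving thousands per bin. Even buried bins should contain around a hundred or more amino acid changes, so we aren't hitting a floor. At the surface, dN among closely related yeasts should remain well below one substitution per site. Synonymous sites are nearer saturation, but an error shared across bins changes the ratio's height without creating flatness.

Could the cutoffs be responsible? If expression multiplies rates equally at every depth, any split gives a flat line, with more extreme groups giving a larger fold change. To hide a real interaction, trends would have to cancel within the thirds or be confined to the omitted middle. Both are unlikely, and thirds that differ twofold give us ample contrast.

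We can therefore say that expression and burial combine approximately multiplicatively: high expression is associated with half the dN/dS in interiors and on surfaces alike. The absolute reduction is larger at surfaces because they evolve faster, but proportionally the slowdown is concentrated in neither. This argues against a purely core-specific or surface-specific explanation for these alignable regions, without establishing the mechanism or that expression itself is the cause.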